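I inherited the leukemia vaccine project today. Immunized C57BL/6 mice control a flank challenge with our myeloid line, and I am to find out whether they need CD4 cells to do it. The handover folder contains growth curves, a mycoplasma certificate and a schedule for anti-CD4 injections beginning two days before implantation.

The antibody will be circulating when the leukemia goes in, and nobody has checked whether the leukemia carries CD4. Myeloid origin is no guarantee. Direct tumor killing could offset lost immunity, and I would wrongly call helpers dispensable.

I'll first stain our stock and tumor from untreated mice with the depleting clone, blocking Fc receptors and excluding dead cells and host lymphocytes, alongside isotype and spleen controls. If both are negative, I'll deplete. Otherwise, I'll transfer negatively selected immune T cells, with or without the CD4 fraction, into naive recipients and challenge them.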